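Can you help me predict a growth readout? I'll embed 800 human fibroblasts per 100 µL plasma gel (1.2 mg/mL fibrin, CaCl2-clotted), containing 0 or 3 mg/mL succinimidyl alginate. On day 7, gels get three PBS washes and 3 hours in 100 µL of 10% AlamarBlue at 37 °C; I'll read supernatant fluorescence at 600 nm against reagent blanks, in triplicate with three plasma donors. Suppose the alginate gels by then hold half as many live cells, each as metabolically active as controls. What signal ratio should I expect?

Blank-corrected AlamarBlue fluorescence follows the number of live cells multiplied by their reducing activity, as long as the dye is not running out. Starting from 800 fibroblasts, you would have roughly several thousand to perhaps ten or twenty thousand by day 7, which should leave a three-hour incubation in or near the linear range.

The main thing to consider is whether alginate changes how much dye reaches the cells or returns to the supernatant. At 3 mg/mL it is only 0.3% of the gel by weight, and the pores remain far larger than resazurin or resorufin. Both dyes are also negatively charged at this pH, so they have little tendency to bind alginate. Some product will stay in the gel, and retained PBS will dilute the reagent, but these effects should be similar in both groups and largely cancel in the ratio.

With half as many equally active cells, expect an alginate-to-control ratio of about 0.5 after subtracting the reagent blank, calculated within each plasma donor.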